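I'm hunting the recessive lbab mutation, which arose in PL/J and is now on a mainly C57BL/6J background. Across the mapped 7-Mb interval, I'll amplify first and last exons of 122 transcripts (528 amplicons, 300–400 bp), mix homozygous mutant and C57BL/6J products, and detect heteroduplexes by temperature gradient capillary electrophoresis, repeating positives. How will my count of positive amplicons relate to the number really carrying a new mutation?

A convincing, repeatable heteroduplex could still lead to the wrong gene, because it shows only that the two DNAs differ. Backcrossing while selecting for lbab retains the surrounding PL/J segment, so across the mapped interval the comparison is largely PL/J against C57BL/6J. Repeating positives confirms ordinary strain polymorphisms just as faithfully as a new mutation.

The screen covers about 185 kb. At a rough density of one strain difference per 1–3 kb, that means around 60–180 variants, although shared ancestral blocks could lower this considerably. Only near-identity across the whole interval would make the background negligible. By contrast, one causal lesion is expected, and additional new mutations in so little sequence are unlikely. Even that lesion could be missed if it lies in an internal exon or regulatory DNA.

The positive count will therefore greatly exceed the true count, probably with dozens of positives, perhaps over a hundred, against one or zero amplicons carrying the new mutation. The mutant products should instead be mixed with PL/J products, ideally from the colony of origin, or all positives retested that way. Any surviving difference should then be sequenced and checked for absence from PL/J and cosegregation with the phenotype.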